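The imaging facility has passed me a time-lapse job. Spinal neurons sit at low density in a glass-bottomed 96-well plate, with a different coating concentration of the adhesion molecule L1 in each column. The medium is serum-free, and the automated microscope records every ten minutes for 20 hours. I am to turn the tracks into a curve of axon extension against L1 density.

Good tracking cannot tell me what the axons are gripping. Even this quickly, cells apparently supply glass with enough protein to disguise L1's contribution. I need well bottoms bearing gold nanodots, with polyethylene glycol (PEG) blocking the gaps. Nickel-loaded linkers on the gold will hold L1 outward by a membrane-proximal His tag. Varying the hexagonal spacing d, in nanometers, gives 1.155 × 10⁶/d² molecules/µm² at one per dot. Other groups' findings are mixed, so I will film bare wells for background and require PEG-only wells to remain free of attached cells.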